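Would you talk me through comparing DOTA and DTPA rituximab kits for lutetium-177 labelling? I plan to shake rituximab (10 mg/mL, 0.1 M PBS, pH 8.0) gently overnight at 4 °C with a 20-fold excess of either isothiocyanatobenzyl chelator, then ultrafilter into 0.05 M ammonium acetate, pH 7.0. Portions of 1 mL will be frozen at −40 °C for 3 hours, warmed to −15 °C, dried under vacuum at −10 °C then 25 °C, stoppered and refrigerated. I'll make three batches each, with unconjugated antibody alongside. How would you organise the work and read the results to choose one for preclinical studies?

I picture the antibody spending its night at pH 8 while a few lysines acquire chelators through thiourea bonds. Could its chains break? That generally takes heat, harsher pH, proteases or oxidation. Cold coupling, ultrafiltration and drying offer little of these, so appreciable cleavage is unlikely. I expect reducing gels to show the usual bands near 50 and 25 kDa.

During freezing, the antibody is crowded between ice crystals, and under vacuum it loses water and some volatile buffer. With no protective sugar, aggregation is more plausible than cleavage. At around 10 mg/mL, antibody partly protects itself against interfacial damage, so I expect mostly monomer, with roughly a few percent aggregate that could grow in storage. Gels can miss this, so I would use size-exclusion chromatography and add trehalose if monomer falls below about 95%.

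Once redissolved, it meets lutetium. DTPA captures the metal quickly at room temperature, whereas DOTA loads slowly but holds it better. A short, cool incubation could therefore reverse the ranking. I would label in metal-free acetate near pH 5.5, allowing DOTA an hour or more at 37–42 °C.

I would run the batches in pairs with the unconjugated control, sampling after conjugation, after drying and during storage. I would check reconstitution, chain integrity, monomer and chelators per antibody, then compare labelled products at equal specific activity. Reasonable targets are at least 95% radiochemical purity, roughly 70% or better CD20 immunoreactivity, and little lutetium release over a week in serum. I expect both kits to contain intact, labellable rituximab, so gels are unlikely to separate them. If both pass, I would choose DOTA for its retention of lutetium over the 6.6-day half-life, and DTPA only if DOTA labels poorly or loses binding.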